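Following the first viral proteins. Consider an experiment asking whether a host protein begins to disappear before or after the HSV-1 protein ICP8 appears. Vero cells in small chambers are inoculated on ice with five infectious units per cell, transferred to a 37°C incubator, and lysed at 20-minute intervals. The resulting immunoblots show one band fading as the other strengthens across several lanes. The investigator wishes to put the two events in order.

Run the infection at 39°C, with about 20 infectious units per cell. Warmth does most to compress expression onset, while the dose reduces the earliest cells' head start. Coordinating entry alone leaves lysates mixed, because much variability seems to originate after nuclear delivery. Adsorb for one hour at 4°C, wash cold, then add one volume of ice-cold medium and immediately four volumes at 42°C. Keep infected and mock chambers at 39°C until lysis. The benefit is established mainly for a heat-responsive reporter and is uncertain at late stages, so verify it by staining individual cells for ICP8 over time at both temperatures.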